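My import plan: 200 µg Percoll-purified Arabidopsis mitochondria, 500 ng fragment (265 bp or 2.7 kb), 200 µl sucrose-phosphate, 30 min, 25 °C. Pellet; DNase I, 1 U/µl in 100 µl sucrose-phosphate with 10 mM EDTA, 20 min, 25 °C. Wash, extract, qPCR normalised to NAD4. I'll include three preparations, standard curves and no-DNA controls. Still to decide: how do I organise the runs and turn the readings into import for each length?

The qPCR cannot tell DNA inside mitochondria from DNA stuck outside, so everything depends on the digestion. As written, it will fail. DNase I needs Mg²⁺ and Ca²⁺, and this buffer supplies neither, while 10 mM EDTA will chelate any traces carried over with the pellet. A high enzyme concentration will not compensate.

Washing will remove most dissolved DNA but leave surface-bound fragment. The input is roughly 2 × 10¹² copies at 265 bp and 2 × 10¹¹ at 2.7 kb, so even 0.1% carryover leaves about 10⁸ to 10⁹ copies, which could rival or swamp real import. The two lengths may also stick differently. No-DNA controls cannot reveal this, and NAD4 normalisation only corrects for mitochondrial recovery.

The digestion should instead use EDTA-free sucrose buffer with about 10 mM MgCl₂ and a little CaCl₂, around 0.1 mM. EDTA belongs afterwards, in the stop and wash buffers.

Each of the three preparations should be split across both lengths and processed together. For each length, I need the import reaction, a no-DNA control, a background sample given DNA on ice and digested immediately, and a sample lysed with Triton before digestion. The lysed sample should lose nearly all fragment signal. It will lose NAD4 too, so it must be read as absolute copies.

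Similarly sized short amplicons and standard curves will convert readings to copies, although a short amplicon does not prove that the whole 2.7 kb entered. Equal masses supply about ten times more molecules of the short fragment, so a direct length comparison needs equimolar inputs.

Readings from the EDTA protocol cannot be converted into import. With the corrected digest, import for each length is protected fragment copies per NAD4 copy minus the matched time-zero ratio, compared within each preparation and summarised with n = 3.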